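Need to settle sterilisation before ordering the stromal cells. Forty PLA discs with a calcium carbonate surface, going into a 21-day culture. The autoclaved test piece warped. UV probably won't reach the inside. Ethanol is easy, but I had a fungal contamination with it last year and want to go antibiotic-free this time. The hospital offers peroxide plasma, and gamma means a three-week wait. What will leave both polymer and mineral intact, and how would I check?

I'd choose gamma and time the cell order around the wait. It reaches internal surfaces and leaves calcium carbonate intact. The usual 25 kGy does reduce PLA's molecular weight, but that is generally tolerable for an unloaded 21-day culture. Send the discs dry and individually pouched, with spares, and ask that they stay below 40 °C.

Peroxide plasma is the alternative if you can't wait or polymer degradation is your endpoint. Cycles run at around 45 to 55 °C, close to PLA's glass transition, and penetration and residual peroxide are concerns. Trial a few discs, air them for several days in their pouches, and check a soak with peroxide strips. Skip ethanol, since it doesn't reliably kill spores.

For either method, compare three treated discs with untreated ones for dimensions, mass and coating appearance by SEM. FTIR will confirm the carbonate, and GPC will show chain scission if that matters to you. Incubate other discs for 14 days in tryptic soy broth at 20 to 25 °C and thioglycollate at 30 to 35 °C to catch fungi and bacteria.

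Before ordering, test medium conditioned with a disc for 24 hours on any cells you have, looking for viability close to controls. Keep a cell-free disc in medium throughout the real run to help trace any contamination.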